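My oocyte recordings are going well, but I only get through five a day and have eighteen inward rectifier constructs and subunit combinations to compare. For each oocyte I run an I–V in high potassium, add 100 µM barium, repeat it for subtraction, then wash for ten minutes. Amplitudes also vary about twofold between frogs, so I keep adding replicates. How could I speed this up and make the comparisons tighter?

Drop the ten-minute wash. Once you have the barium trace, you're finished with that oocyte, so flush the chamber thoroughly and load the next. Show reversibility just once or twice per construct. A small chamber, fast perfusion and a short voltage ramp should bring each recording down to five to ten minutes, though keep steps if kinetics matter.

For large currents, you could also skip barium on most cells and subtract the average from same-batch uninjected oocytes. Keep individual subtraction for weak expressers, and check that 100 µM fully blocks each construct, since pore mutants and Kir7.1 can be much less sensitive.

Twofold variation between frogs is normal, and it's best handled by comparing within batches. Inject a reference construct every time and normalize to its mean on the same day. Run about six constructs plus the reference per batch, with five or six oocytes each, interleaving the recording order. Reshuffle the groupings so each construct appears in three frogs, keeping your most important comparisons together. Hold cRNA amount per subunit and time after injection constant.

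Analyze log amplitudes with frog as a blocking factor, and fix the replicate number beforehand. For rectification, normalize each I–V to its own current at −100 mV, which removes most of the expression differences.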